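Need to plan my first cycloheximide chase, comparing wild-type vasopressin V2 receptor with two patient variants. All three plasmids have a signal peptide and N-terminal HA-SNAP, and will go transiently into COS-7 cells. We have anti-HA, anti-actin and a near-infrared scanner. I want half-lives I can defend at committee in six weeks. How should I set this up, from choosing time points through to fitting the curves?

I'd read the chase by SNAP fluorescence, since anti-HA may miss mature receptor with this tag layout and bias comparisons with ER-retained variants. Use anti-HA only if its band pattern matches SNAP's on identical lysates.

1. Split each transfection into one well per time point.
2. At 24 to 36 hours, add 50 µg/mL cycloheximide. Pilot 0, 1, 2, 4, 8 and 12 hours, including vehicle and untransfected controls. Give one extra well about 6 µM tunicamycin throughout expression to identify N-glycosylated bands.
3. Lyse in 1% dodecyl maltoside with protease inhibitors and 1 mM DTT. Label for an hour with 2 µM SNAP substrate matching your scanner.
4. Denature at 37°C, load equal volumes, and scan within the linear range. Check loading with actin.
5. Fit mature and immature bands separately to exponential decays, normalized to time zero. Immature loss includes maturation, so fit their sum too.
6. Run four independent transfections by week five and compare log half-lives, reporting confidence intervals. Report anything that never halves as over 12 hours.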